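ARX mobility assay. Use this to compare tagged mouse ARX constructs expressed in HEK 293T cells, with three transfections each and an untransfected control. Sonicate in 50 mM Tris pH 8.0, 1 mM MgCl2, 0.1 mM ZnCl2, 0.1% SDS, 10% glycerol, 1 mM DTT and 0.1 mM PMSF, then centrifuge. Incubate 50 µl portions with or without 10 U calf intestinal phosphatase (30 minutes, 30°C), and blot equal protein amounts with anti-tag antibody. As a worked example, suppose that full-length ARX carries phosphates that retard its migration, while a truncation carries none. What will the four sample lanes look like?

The blot reports how far tagged protein migrates, so anything that shortens ARX could imitate phosphate removal. Proteolysis is the obvious candidate, since the lysate is crude and 0.1 mM PMSF gives limited protection. However, lysate proteases act in both portions during the same incubation. A false shift would require a protease introduced with the phosphatase, active enough to trim most of the ARX to one slightly smaller species in 30 minutes. That is unlikely with purified enzyme. Proteolysis would more usually give fragments or loss of signal, and might also affect the truncation. If ARX carried no phosphate, the expected result would be matching bands with and without enzyme.

A real shift could be hidden if the added phosphatase were inactive, or if endogenous phosphatases stripped the untreated portion. The buffer suits the intestinal enzyme, supplying magnesium, zinc and a mildly alkaline pH. This robust enzyme should retain ample activity in 0.1% SDS and 1 mM DTT, particularly at 10 U per portion. Cellular phosphatases would have to remove most of the relevant phosphate to erase the difference, and the SDS, zinc and short incubation all work against that.

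The four lanes should therefore follow the simple prediction. Untreated full-length ARX will run as a slower band, possibly a doublet or short smear if phosphorylation is heterogeneous. Treated full-length ARX will collapse to a sharper, slightly faster band of similar total intensity. The untreated and treated truncation will run at the same position as each other, below the full-length protein, and the untransfected control should show no specific band. For an unknown construct, a shift blocked by phosphatase inhibitors would confirm the interpretation, while an unchanged band would exclude only phosphates that detectably alter mobility.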